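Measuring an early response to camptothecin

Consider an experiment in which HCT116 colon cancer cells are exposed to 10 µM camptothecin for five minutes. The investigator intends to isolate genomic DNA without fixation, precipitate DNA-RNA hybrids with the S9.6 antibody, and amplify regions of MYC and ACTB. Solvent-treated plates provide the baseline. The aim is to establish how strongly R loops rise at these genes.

Give the cells a quarter of an hour without drug before lysing them. Remove the medium, rinse with PBS, and incubate in fresh, prewarmed medium at 37°C. After 15 minutes, replace it with room-temperature SDS/proteinase K buffer and scrape. Solvent plates follow the same schedule.

Waiting seems a poor way to catch a fleeting response, but haste loses more. At the end of exposure, Top1 molecules near the new hybrids are covalently attached to broken strands. Once the drug leaves, they mend those strands. If SDS reaches them first, the breaks remain, and the hybrids are thought to unwind during purification. Transient gains may vanish and lasting ones shrink, while the baseline is largely spared.

Express each locus as percent input relative to a hybrid spike-in, then take the ratio of drug to solvent. This arithmetic cannot restore material already lost.

The explanation is an inference, and the interval has not been widely optimized. Test it against immediate lysis in your own line, and use crosslinked R-ChIP when the precise moment matters.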